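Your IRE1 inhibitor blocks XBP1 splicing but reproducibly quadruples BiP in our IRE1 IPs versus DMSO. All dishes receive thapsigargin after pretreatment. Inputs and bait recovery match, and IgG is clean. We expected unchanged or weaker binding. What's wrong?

Possibly nothing. Blocking XBP1 splicing doesn't require weaker BiP binding. Thapsigargin normally releases BiP from IRE1, so my best bet is that the inhibitor preserves the resting, BiP-bound state, and your fourfold increase reflects loss from the DMSO control. That fits a kinase-site inhibitor that prevents oligomerization better than a direct RNase inhibitor, although the effect on luminal BiP would be indirect.

The quickest test is DMSO and inhibitor, each with and without thapsigargin. Keep your usual pretreatment, harvest at about 30 minutes and your normal endpoint, and quantify BiP per recovered IRE1 on one unsaturated blot.

- If BiP falls with thapsigargin but stays near the unstressed level with inhibitor, you are preventing release. Report everything relative to unstressed DMSO.
- If BiP falls in both and returns sooner with inhibitor, you are probably favoring reassociation. Use the early time point to measure release.
- If inhibitor alone raises binding above baseline, it may stabilize a BiP-bound conformation or partly misfold IRE1. Titrate it against both binding and splicing. Similar potencies support an on-target effect, while binding only at higher doses argues for using less.
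- The complex could also be surviving extraction better. Add inhibitor to half of a DMSO plus thapsigargin sample at lysis. If that reproduces the increase, it can arise in the tube, so check intact cells by crosslinking with 1 mM DSP for 30 minutes and quenching with Tris before lysis.

Because ATP releases BiP from its clients, keep lysis and wash times identical and deplete ATP with apyrase in every sample. Save some input for an IRE1 Phos-tag gel too. Reduced phosphorylation would fit retention of the resting state, whereas a pure RNase inhibitor should leave it largely intact.

If the result stays ambiguous, compare KIRA8 with the RNase inhibitor 4µ8C. An increase with both points to a consequence of lost RNase activity, with KIRA8 alone to conformation or oligomerization, and with neither to something specific to this compound.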